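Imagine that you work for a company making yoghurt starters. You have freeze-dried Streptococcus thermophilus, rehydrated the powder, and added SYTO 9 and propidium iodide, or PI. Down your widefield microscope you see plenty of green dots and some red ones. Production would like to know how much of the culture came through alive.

Which colour should you question first? Question the green. PI replaces SYTO 9 on nucleic acids, but SYTO 9 also sticks to something near the membrane, and there it stays. If a ruined cell has lost its nucleic acids, PI has nothing to stain. What remains is a green hoop, and your microscope smears that into a solid spot.

So tell production that, of the cells you imaged, at most the green share survived and at least the red share was damaged.

To do better, take dried, fresh and killed samples to a structured illumination microscope and inspect the channels separately. Divide the number of filled green cells lacking PI by the total, including red-centred cells and hoops. Should one green cell in five be hollow, your original figure was 1.25 times the intact fraction. Then plate the culture, because an intact cell may never grow.

I have two cautions. Widespread red coats around green centres suggest extracellular nucleic acids, and then neither bound holds. And the hoops are known chiefly from ethanol-treated staphylococci, with mixed findings elsewhere, so see whether your starter actually forms them.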